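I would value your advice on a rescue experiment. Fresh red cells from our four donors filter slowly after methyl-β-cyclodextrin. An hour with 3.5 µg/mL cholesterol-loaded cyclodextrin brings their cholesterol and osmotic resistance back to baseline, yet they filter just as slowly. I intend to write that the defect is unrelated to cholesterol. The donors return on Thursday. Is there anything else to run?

Hold that conclusion, because cholesterol content and osmotic resistance can recover while cholesterol-enriched rim domains remain missing. On Thursday, label each donor's live untreated, depleted and repleted cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C). Wash gently, image confocally with identical spreading times, and count rim and central domains separately. Require content, counts and the rim's share of domains to match untreated cells, within limits preset from untreated replicates. If the rim stays bare, your rescue was incomplete and cholesterol remains a candidate, although these domains' causal role is unproven.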